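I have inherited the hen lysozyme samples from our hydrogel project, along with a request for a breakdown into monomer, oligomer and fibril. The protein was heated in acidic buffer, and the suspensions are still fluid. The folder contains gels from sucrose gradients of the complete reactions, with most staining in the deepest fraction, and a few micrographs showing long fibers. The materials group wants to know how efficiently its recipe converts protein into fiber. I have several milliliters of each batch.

I could call the deepest band the fiber yield, but what else might be in it? With synuclein, dense oligomers can reach 50% sucrose just as fibrils do, although they resist a short spin in plain buffer. If lysozyme does likewise, I would exaggerate the yield. The micrographs only tell me that fibers exist. That behavior is known mainly from one γ-synuclein variant, so I cannot borrow a correction and must test these batches.

The essential move is to measure fibrils before any sucrose is involved. I will resuspend each batch without sonicating, since fragments pellet poorly, and keep an unspun portion. A known volume will spin in its own buffer at 100,000g for 30 minutes. HPLC of the supernatant against the unspun portion will give me their concentration ratio, s.

I cannot assume that everything left is monomer. The supernatant will go straight onto a 10–50% step gradient for 4 hours at 113,000g. I also need tubes for unspun reaction, freshly dissolved lysozyme and preformed fibrils. I will measure every fraction down to the bottom by SDS-PAGE and adjust for volumes. Fresh lysozyme marks the monomer zone, and m is that zone's share of the protein recovered from the supernatant gradient. Anything deeper counts as oligomer, even at 50%.

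My percentages will be 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer. They would total 100 even if I lost protein, so recovery needs its own check.

To validate the spin for lysozyme, I will negatively stain the bottom fractions obtained with and without pelleting. Surviving short fibrils would mean extending the first spin and confirming that it clears my fibril control. I will image the pellet too, and write "pelletable material" if it is not plainly fibrillar. My report will note that small or fragile oligomers may pass as monomer.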